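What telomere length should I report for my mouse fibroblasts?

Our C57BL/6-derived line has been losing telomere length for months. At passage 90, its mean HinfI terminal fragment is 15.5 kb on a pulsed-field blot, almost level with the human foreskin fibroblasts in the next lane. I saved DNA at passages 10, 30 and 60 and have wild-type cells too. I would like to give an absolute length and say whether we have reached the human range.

Subtract the subtelomeric part of the fragments before reporting a length or comparing species. In this background, HinfI leaves roughly 10–15 kb of nontelomeric DNA attached to the repeats, whereas human fragments carry only a few kilobases. Taking off 10 kb gives you approximately 5–6 kb, probably well below your human cells despite the level smears.

Your saved passages allow a better estimate.

1. Digest all four passages and the wild type. Measure DNA concentrations fluorometrically afterward and run equal amounts on a single pulsed-field gel. Loading is critical because lane brightness will stand for repeat content.

2. Run the shorter samples on a 0.7% constant-field gel as well. Pulsed-field analysis can overlook fragments smaller than about 5 kb.

3. Denature and probe for telomeres. Read the background-corrected intensity ODᵢ at each length Lᵢ, then compute I = ΣODᵢ and M = I/Σ(ODᵢ/Lᵢ) per lane.

4. Within each gel, fit the mouse data to M = S + kI. The intercept S is the average length a fragment would have with no repeats left. Confirm linearity and agreement between gels, watching for unequal loading and interstitial repeat signal.

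5. Publish M − S, its uncertainty and the uncorrected M. This average correction does not apply to individual chromosome ends. Convert the human value using its own offset, or sequence that sample.

6. Mix mouse and human metaphases on one slide for quantitative FISH, telling them apart by centromere position. Their intensity ratio should match the ratio of corrected lengths.

Should S come out near 15.5 kb, use nanopore sequencing instead. Ligate an overhang-complementary adapter to uncut DNA and measure from adapter to subtelomere. Simply keeping all complete telomeres favors short ones, so take reads in descending length until read length falls below the running median telomere length. Give that median and the proportion shorter than 3 kb.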